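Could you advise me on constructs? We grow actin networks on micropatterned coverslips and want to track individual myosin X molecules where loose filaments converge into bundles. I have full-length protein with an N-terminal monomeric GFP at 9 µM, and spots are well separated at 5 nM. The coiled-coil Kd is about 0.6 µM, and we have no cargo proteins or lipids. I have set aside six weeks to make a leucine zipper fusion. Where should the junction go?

Before cloning anything, spend an afternoon on the protein you have. Equilibrium predicts under 2% dimer at 5 nM, but your stock is over 80% dimer, and those pairs need not separate the moment you dilute them. Kd does not tell you their lifetime, and an off-rate based on a generic on-rate is too uncertain to veto the experiment. Nor do you need cargo to overcome autoinhibition, because an active minority is enough.

1. Finish growing the network, mount the coverslip and focus while the motor stays at 9 µM.
2. Dilute to 5 nM in motility buffer with 1 mM ATP and load at once. This timing matters most, so make a new dilution for every coverslip.
3. Record at 5–10 frames per second for a few minutes.
4. In unbleached fields, count runs per actin length per minute against time since dilution.

Slow dissociation is the likely reason this works for myosin X, though it remains unproven. Load an hour-old dilution onto a matching pattern as a check. Fewer runs there would support carryover from the stock.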